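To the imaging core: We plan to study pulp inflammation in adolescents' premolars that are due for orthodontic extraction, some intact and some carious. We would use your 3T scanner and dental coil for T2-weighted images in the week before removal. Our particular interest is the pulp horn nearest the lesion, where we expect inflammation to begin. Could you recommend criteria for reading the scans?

You will be looking for disease at an anatomically distinctive spot, which may have its own appearance even when healthy. Anyone who inspects that spot only beside lesions can mistake its usual look for a reaction, and the location makes the error persuasive.

The horn is a known example in young rats at 7T. It is bright in almost all sound molars, possibly owing to cusp wear. Whether human premolars at 3T share this is unproven, but if so, calling bright horns edematous would greatly overstate early pulpitis.

We suggest mapping the intact premolars first, matched for age, and reporting anything within their range as indistinguishable from normal. Then record the extent of brightness across neighboring slices, and any dark focus. In rats, a bright horn alone doesn't demonstrate pulpitis, progression broadens the bright region without a detectable change in its peak, and the heaviest inflammation is dark and surrounds an exposure. Treat these as candidate criteria. Reserve some intact teeth to check that they score negative, and fix every tooth promptly after extraction, so that histology can decide which horns are inflamed.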